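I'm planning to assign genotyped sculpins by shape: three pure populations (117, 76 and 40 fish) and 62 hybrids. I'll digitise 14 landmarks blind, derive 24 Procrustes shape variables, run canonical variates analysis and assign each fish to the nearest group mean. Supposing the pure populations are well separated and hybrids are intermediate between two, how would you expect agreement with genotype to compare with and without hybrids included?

Let's draw three well-separated clouds for the pure populations. Assigning each fish to the nearest mean puts boundaries halfway between them, where few fish lie. Now we add the hybrid cloud between two of them. One boundary becomes two, each only half as far from its parental mean as before. Hybrids can spill over either side, and parental fish that were safely assigned can now be called hybrids.

For a rough illustration, we can put the parents four within-group standard deviations apart. Without hybrids, the boundary is two deviations from each mean, and about 98% are assigned correctly. With hybrids centred between them, the boundaries are one deviation away, giving about 84% for those parents and 68% for hybrids. The third population barely changes. Wider separation would soften the drop, while variable backcrosses would lower hybrid success further.

Could we be fooled by axes fitted to chance features? We have 24 variables for 233 pure fish, or 295 in total, and even the smallest group has 40. A collapse on new fish would require the separation to be mostly fitted noise, which is unlikely with about ten fish per variable and well-separated populations. We should expect optimism of a few percentage points, perhaps five to ten for the overlapping groups. Leave-one-out assignment, refitting the axes each time, will give us the figures to quote, and it shouldn't reverse the comparison.

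So we expect agreement with genotype to be higher without hybrids, roughly 95% or more, and to fall to something like 80–85% with them, depending on the actual separation. Hybrids should be assigned least reliably, and nearly all the added errors should be exchanges between them and their two parental populations.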